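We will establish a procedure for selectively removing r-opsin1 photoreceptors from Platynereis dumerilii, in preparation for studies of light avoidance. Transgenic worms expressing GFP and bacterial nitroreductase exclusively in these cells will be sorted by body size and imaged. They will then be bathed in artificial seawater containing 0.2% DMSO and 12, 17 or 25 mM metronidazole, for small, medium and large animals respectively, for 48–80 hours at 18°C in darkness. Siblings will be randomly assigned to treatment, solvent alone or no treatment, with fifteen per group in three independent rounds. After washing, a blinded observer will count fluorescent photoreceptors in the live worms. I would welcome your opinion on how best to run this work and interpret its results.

A photoreceptor in this bath takes up metronidazole, reduces it to reactive products and accumulates DNA damage over hours to days. Those products act mainly within the cell, while neighbours lacking nitroreductase activate little drug. The doses are below the solubility limit of roughly 50 mM, and darkness protects the compound.

At counting, a damaged cell could still be fluorescent, or a surviving one could have stopped making GFP. Since GFP persists for days, silencing would more likely dim cells than erase them. Lingering corpses are more plausible and would understate killing. Counting intact cell bodies against each worm's initial image, at washout and again two or three days later, handles this. Replacement is unlikely to hide substantial loss so quickly, although newly grown segments should be scored separately.

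Meanwhile, the whole worm spends up to 80 hours in a concentrated drug and may feed or move less. Mild malaise would hardly remove photoreceptors, but it could imitate reduced light avoidance, so it matters chiefly for the later experiments.

The procedure should work as planned, with marked cell loss in treated worms and stable counts in both controls. Solutions are best renewed daily, with exposure times matched across groups and results reported by size class, since size and dose vary together. Such loss in healthy worms can be read as ablation, with a second neuronal marker confirming that neighbours are spared. Behavioural studies should follow a few days of recovery, verify that the cells remain absent and include drug-treated non-transgenic siblings.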